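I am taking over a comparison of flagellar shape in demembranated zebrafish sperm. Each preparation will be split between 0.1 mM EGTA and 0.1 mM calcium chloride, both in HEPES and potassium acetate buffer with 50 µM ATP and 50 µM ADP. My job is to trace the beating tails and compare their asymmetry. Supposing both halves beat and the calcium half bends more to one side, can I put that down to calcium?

My first thought is to look at the nucleotide concentrations, since they decide whether this sort of comparison has anything to measure. Trouble comes when someone raises ATP above 50 µM to get a brisk beat in EGTA. Fewer demembranated zebrafish sperm then reactivate, and the shortfall is worse at pCa 4, where 150–200 µM can immobilize the whole sample. It is then easy to blame calcium alone or a spoiled preparation.

The recipe I am inheriting has 50 µM ATP and 50 µM ADP on both sides. Sperm beat with that combination in either solution. It makes no difference here whether the loss at higher concentrations comes from ATP itself or from its excess over ADP, because neither is raised.

That leaves an ordinary paired comparison. The halves share a preparation, a buffer and their nucleotides, and they differ in calcium. I will run the protocol as written, compare asymmetry within each preparation and report a consistent difference as the effect of calcium.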